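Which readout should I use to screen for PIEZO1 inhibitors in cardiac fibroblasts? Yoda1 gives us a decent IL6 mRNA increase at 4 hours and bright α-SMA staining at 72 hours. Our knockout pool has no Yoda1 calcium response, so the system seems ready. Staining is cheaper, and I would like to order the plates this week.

First find out how much of each signal requires PIEZO1, since a selective blocker cannot remove the rest. Calcium loss doesn't settle that. Multi-day Yoda1 effects often vanish in knockouts, but protein responses sometimes linger despite weakened early transcripts. Experience differs across labs, so test your fibroblasts.

Across three independent experiments with time-matched vehicle, divide each readout's knockout log fold change by its scrambled-control log fold change. Choose a strong responder whose ratio is confidently near zero. Leftover signal could come from unedited cells, so call it off-target only after testing validated null clones.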